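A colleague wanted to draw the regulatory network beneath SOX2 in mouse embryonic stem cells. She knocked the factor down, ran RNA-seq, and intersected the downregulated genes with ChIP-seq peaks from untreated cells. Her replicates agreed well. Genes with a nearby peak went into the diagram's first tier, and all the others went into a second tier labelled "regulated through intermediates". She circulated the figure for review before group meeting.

Move every second-tier gene with a proximal SOX2 motif into a group labelled "candidate direct". Conventional ChIP can overlook occupied SOX2 sites, mainly in closed chromatin, so an absent peak cannot establish an intermediate. Consult another high-quality ChIP dataset, which may recover many sites, but retain candidates that are negative in both. Then test them without crosslinking or antibodies, for example by comparing UV damage at the motifs in cells and naked DNA. Whether such overlooked sites regulate genes is largely untested, so mutate the motif wherever the network depends on that link.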